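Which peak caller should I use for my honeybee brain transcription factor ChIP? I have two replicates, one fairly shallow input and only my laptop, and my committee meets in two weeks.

Use MACS3, or MACS2 if it is already installed. It handles the honeybee genome in minutes on a laptop, and your committee will recognize it.

Align to Amel_HAv3.1, remove duplicates and reads with mapping quality below 30, then run each replicate against the shared input:

macs3 callpeak -t rep1.bam -c input.bam -f BAM -g 2.2e8 -q 0.05 -n rep1

The genome size matters because the default is human. Use -f BAMPE for paired reads. With single-end reads, add --nomodel --extsize 200, or preferably your measured fragment length.

The shallow input is the main thing to watch, because MACS scales the larger library down to the smaller one and you lose sensitivity. A sparse or uneven input can also add weak peaks, probably by underestimating local background. Repeat the run without -c, keeping everything else identical, and check whether peaks unique to each run rise above their flanks and carry the motif.

- With roughly 5 million usable input reads or more, I would go ahead, since the genome is small, provided any peaks it adds look convincing.
- If it is much thinner, or mainly adds flat, motif-poor peaks, use the calls without the control, then remove those overlapping obvious input pileups. Treat peaks found only without the control as provisional.
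- Avoid scaling the input up to recover peaks, as this amplifies its noise.

For the meeting, call peaks on the pooled replicates and keep those also found in each separately. If time permits, call each at -p 0.01 and run IDR at 0.05 for a more formal reproducible set. HOMER findPeaks in factor mode is a useful second opinion, but changing callers will not rescue weak enrichment.

Look at your top 20 peaks in IGV beside the input, since honeybee has no standard ENCODE blacklist, and exclude mitochondrial calls. Then submit 100 bases around each of the top 500 summits to the MEME-ChIP web server. Use a composition-matched background, because the AT-rich genome can produce misleading motifs.

Aim to finish this in the first week, and bring the replicate overlap, fraction of reads in peaks, top motif and a few browser views. If the input proves limiting, propose sequencing that library more deeply as your next step.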